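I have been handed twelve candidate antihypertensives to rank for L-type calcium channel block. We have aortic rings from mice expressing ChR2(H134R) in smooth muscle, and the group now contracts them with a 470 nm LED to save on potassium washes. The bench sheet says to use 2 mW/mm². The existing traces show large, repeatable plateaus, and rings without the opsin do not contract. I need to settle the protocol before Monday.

That 2 mW/mm² is very bright for this purpose. ChR2 apparently admits enough calcium at such intensities to bypass L-type channels, so even a perfect blocker could leave most of the force. Prolonged bright light also alkalinizes the cells, and our opsin-free rings cannot reveal either effect.

I need light-response curves with and without 1 µM nifedipine, after checking that it nearly abolishes KCl contraction. I will measure irradiance at the ring and record seven-minute plateaus from 0.01 to 7 mW/mm², with most points below 0.2. Each curve gets fitted to T = Tmax/[1 + (EL50/I)^s], where I is intensity, EL50 is half-maximal intensity, and s is slope.

My ceiling is the highest intensity where 1 − T(nifedipine)/T(control) reaches 0.95. I will work below it, even at a third of maximal force, and exceed 0.1 mW/mm² only with verified stable intracellular pH.

The candidates go on fresh rings alongside nifedipine. If much contraction survives nifedipine, I dim further. Hits will need calcium current recordings, since other targets can also reduce tension.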